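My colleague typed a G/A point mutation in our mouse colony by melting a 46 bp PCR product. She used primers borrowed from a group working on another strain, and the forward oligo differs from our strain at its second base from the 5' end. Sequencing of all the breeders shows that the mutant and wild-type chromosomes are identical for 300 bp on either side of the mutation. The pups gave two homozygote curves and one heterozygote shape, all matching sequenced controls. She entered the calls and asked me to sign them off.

Her calls stand. A primer mismatch, even near the 5' end, becomes a concern when only one of an animal's two chromosomes has it. The better-matched allele can then dominate the product and make a heterozygote look nearly homozygous. In this colony the flanking sequence is the same on both chromosomes, so the borrowed oligo meets the same mismatch on each and should leave their ratio alone. Reading the three groups against known controls was the right procedure. I would approve the records and carry on using these primers.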